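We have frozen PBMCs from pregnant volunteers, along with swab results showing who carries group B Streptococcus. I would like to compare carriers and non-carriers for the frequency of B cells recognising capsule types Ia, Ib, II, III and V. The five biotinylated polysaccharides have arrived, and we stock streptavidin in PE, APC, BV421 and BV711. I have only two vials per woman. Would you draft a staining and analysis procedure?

Above all, give the cells 10 µg/mL unlabelled anti-Siglec-9 before they meet any probe. The capsules' α2,3-linked sialic acid appears to attach to Siglecs on some B cells, inflating counts. Dump channels, streptavidin decoys and double labelling all miss this, because these B cells bind the polysaccharide itself. Merely discarding them may lose specific cells.

1. Give each serotype its own colour pair. Four colours make 4 × 3/2 = 6 pairs, leaving one unused.
2. Build each colour separately, adding streptavidin gradually until the molar ratio is four polysaccharides per streptavidin. Quench with 28 µM biotin, and spin out aggregates at 2,500 × g for five minutes.
3. Apply viability dye and Fc block in PBS for 20 minutes on ice. Wash in PBS with 0.5% BSA and 2 mM EDTA.
4. Stain surface markers for 20 minutes on ice and wash.
5. Add the anti-Siglec-9. Timing is unsettled, but try 15–20 minutes on ice without washing.
6. Set aside a no-multimer control. Stain the rest for 30 minutes on ice, titrating the multimers around 2.5 µg/mL, and wash.
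7. Count B cells showing their assigned two colours and neither of the others. Report cross-reactive cells separately.

The evidence for blocking is thin and gives no correction factor, so first compare blocked and unblocked halves of a spare sample. Cross-reactive cells should diminish while single-serotype cells persist. Any remaining cross-reactivity may be real.

Also pre-incubate cells with unmodified polysaccharide, starting at 100 µg/mL for 30 minutes. Only the matching population should shrink. Include a mismatched serotype, since free capsule can compete for Siglecs too. Confirm that antiserum-coated beads capture only their matching probe, and estimate your detection limit from the unused pair. Roughly one per 100,000 B cells is attainable.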